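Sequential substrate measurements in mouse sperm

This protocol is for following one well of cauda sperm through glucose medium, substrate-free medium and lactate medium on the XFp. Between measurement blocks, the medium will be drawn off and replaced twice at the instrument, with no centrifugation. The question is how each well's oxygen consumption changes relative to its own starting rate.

1. Choose attachment for this assay. When sperm stay in one medium, coating is avoidable, since about 8 × 10⁶ free B6D2F1 sperm per 200 µl give steady rates. Here the liquid is repeatedly removed without a spin, and suspended cells would leave with it.

2. Coat the plate and bind the sperm by the lab's usual procedure, at the usual load for attached cells. The heavy suspension load is meant for cells spread throughout the medium.

3. Rinse away unbound sperm before the first reading, so that they don't contribute to the baseline and then vanish at the first exchange.

4. Change media gently, treating the blanks identically. Inspect the cell layer after each change, because lost cells would look like reduced respiration.

5. Express each block relative to that well's baseline. For per-cell values, use the number attached. Multiplying a suspension count by 2 µl doesn't apply, because these sperm sit on the chamber floor.

6. Proceed with the standard attached assay, using wells whose cell layer stays in place.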